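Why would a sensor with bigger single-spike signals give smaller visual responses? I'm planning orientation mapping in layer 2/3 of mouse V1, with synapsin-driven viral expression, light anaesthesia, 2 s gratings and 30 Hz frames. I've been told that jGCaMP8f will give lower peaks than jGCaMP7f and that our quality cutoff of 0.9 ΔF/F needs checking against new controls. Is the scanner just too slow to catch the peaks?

The cause is unsettled, but the effect is clear. With your setup, 8f peaks are about 0.4 times 7f's at the 75th percentile across cells, while 8m's are similar to 7f's and 8s's are larger.

Missed peaks are one candidate, though 8m decays about as fast after a grating and still gives larger peaks than 8f. The other is that the slower, more nonlinear 7f accumulates more signal during spike trains, in which case faster scanning would gain little.

To test the scanner idea, acquire 8f at about 120 Hz and compare peaks with those from every fourth frame. Do the same for blanks, since noise inflates maxima. A substantial loss beyond the blank effect makes faster imaging worth trying, and little loss means sampling isn't the main cause.

You don't need that answer to fix your cutoff. Record 8f controls with your gratings at 30 Hz, keep the processing unchanged, and summarize their preferred-orientation peaks just as you did for the old standard. Expect lower values, and replace 0.9 with a cutoff drawn from those controls.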